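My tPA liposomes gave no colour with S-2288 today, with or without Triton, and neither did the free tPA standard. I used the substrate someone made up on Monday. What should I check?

Monday's substrate is my first suspect, because the failed free tPA standard points to something shared by all the wells. S-2288 normally keeps for weeks in sterile water in the fridge, so a preparation error is likelier than age. Check these in order:

- The substrate may be too dilute or the wrong compound. Ask how it was made, then prepare fresh stock in water, aiming for about 1 mM in the well.
- The tPA may be inactive, especially if one stock supplied both standard and liposomes. Try a fresh aliquot or vial.
- The buffer may be wrong. Remake Tris at about pH 8.4, with 0.01% Tween 80 to limit adsorption.
- If the wells look yellow but read blank, check that the reader is at 405 nm.

The quickest test is to cross old and fresh substrate with today's and fresh tPA, all in fresh buffer. Use about 10 µg/mL tPA, include enzyme-free blanks, and read for 30 minutes at 37 °C. If everything works, suspect today's buffer or dilutions. Add a little trypsin to a spare well of each substrate too, as good S-2288 will quickly turn yellow. If neither responds, open another lot.

Keep the liposomes refrigerated and retest once the standard works, since today's result says nothing about their loading.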